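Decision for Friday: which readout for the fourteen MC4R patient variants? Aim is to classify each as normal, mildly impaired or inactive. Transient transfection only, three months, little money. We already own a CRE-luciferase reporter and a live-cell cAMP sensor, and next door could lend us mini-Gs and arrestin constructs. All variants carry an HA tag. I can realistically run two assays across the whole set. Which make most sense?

I'd run the cAMP sensor and an HA surface ELISA.

1. The sensor classifies function. Run full alpha-MSH curves, roughly 10 pM to 10 µM, in three independent transfections, with wild type and empty vector on every plate. Titrate receptor DNA down first, because overexpression hides mild defects.
2. The ELISA cheaply separates poor surface expression from faulty signalling. It needs an extracellular tag, and parallel permeabilised wells give total expression.

Set cutoffs beforehand from wild-type variability, for example impaired for a threefold EC50 increase or a maximum below 70%, and inactive if indistinguishable from empty vector.

CRE-luciferase is your fallback if the sensor is too dim, though amplification can mask partial loss. Mini-Gs and arrestin usually require receptor recloning, so save them for variants that look normal, trying arrestin first.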